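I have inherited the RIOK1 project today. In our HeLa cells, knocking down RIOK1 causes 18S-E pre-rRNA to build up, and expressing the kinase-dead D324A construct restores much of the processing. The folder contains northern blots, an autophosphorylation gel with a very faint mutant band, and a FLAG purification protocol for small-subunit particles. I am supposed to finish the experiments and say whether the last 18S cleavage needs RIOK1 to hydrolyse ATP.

My first impulse is to say no, but what does that faint band establish? Autophosphorylation would not reveal an enzyme that splits one ATP and keeps the products, and one event per particle might be enough. In fact, D324A on matured 40S subunits appears to hold ADP and a phospho-aspartate. That is an interpretation of cryo-EM density from cell-derived particles, with no rate attached, so I need my own checks.

I need uncleaved starting material. Particles pulled down through D324A may be mostly mature already, so I will deplete RPS26 to stall them. I will also test adding RPS26 back, since ATP alone stimulates their cleavage only partly.

Next comes the decisive comparison. Wild-type and mutant particles each get buffer, 1 mM ATP or 1 mM AMP-PNP for an hour. Because precursor and product are so close in length, I will shorten them with a DNA oligonucleotide and RNase H, run a denaturing gel, and compare 18S/(18S + 18S-E) with the buffer value.

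My conclusion about hydrolysis will rest on the non-hydrolysable analogue. If it stimulates cleavage, binding probably suffices. If it fails, I cannot tell a need for hydrolysis from a poor imitation of ATP.

I also want to know what the mutant holds. With a map, I would compare the fit of ATP against ADP plus a phosphorylated residue. Lacking one, I will try single turnover with alpha-labelled ATP, denature the particles and count all the ADP, using particles without RIOK1 as background. A routine free-phosphate assay could miss exactly what I am looking for.

Departure needs its own measurement. I will re-isolate the particles and blot for RIOK1, normalised to RPS3. Mutant piling up on mature subunits would indicate defective release.

For now, my draft will say that D324A supports cleavage and repeated turnover appears unnecessary. Binding and a single hydrolysis event both remain possible triggers.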